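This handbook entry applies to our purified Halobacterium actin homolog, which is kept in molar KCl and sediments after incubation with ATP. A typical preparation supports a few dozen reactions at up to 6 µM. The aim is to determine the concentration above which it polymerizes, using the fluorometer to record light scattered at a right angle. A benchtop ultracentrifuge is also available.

Test for a signal with and without PEG before committing a preparation. An actin of this kind may pellet well yet show no scattering for hours after ATP addition. Crowding can make it detectable, probably by bundling filaments.

1. Quantify the stock by BCA if the sequence lacks tryptophan, because A280 will be unreliable.
2. Obtain a reference without PEG. Hold a dilution series with 2.5 mM MgATP at 37 °C for three hours, then centrifuge for 30 minutes at about 436,000 × g. Use the x-intercept of pelleted versus total protein as the critical concentration (Cc), since inactive material can keep the supernatant rising.
3. Transfer fresh protein into 10 mM HEPES at pH 7, 2.9 M KCl, 5 mM MgCl₂, 0.2 mM EGTA and 0.5 mM TCEP. Leave out nucleotide so that you control when assembly starts.
4. Try 6 µM protein with and without 17.6% PEG 8000, starting with 3 mM MgATP. Matched ADP and protein-free samples reveal aggregation and background. Adjust PEG until only ATP gives a clear signal, or omit it if scattering is already strong. Inspect for crystals and record final KCl, because PEG can reduce its solubility.
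5. Incubate tubes spanning the reference Cc, including several below it, for three hours at 37 °C. Measure at 315 nm and 90°. Measure some again later to verify that assembly has leveled off.
6. Subtract blanks containing the same PEG, then fit I = b + m·max(0, C − Cc), where C is total protein, b is baseline and m is slope.
7. Report both Cc estimates as apparent. They can agree closely, but crowding may shift the threshold.

The PEG level and timing derive from a single protein, so check them in steps 4 and 5. Do not equate bundle stability with behavior in cells. Avoid negative-stain microscopy, because the salt crystallizes.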